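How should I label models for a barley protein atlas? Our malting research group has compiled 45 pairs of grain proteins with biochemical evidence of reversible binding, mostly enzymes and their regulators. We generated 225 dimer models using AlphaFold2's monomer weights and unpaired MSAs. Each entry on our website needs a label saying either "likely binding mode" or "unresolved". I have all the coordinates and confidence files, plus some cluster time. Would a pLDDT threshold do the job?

Base the label on the interaction energy between the chains, and use confidence as backup. With monomer weights, AlphaFold usually folds both partners well even when it misplaces them, so overall pLDDT tells you little. Interface pLDDT and pTM are more useful, but they confuse moderately accurate poses with wrong ones more often than energy does. Interface pLDDT only catches up for the very best models. The likely explanation is that misplaced chains make few favourable contacts.

Start by running Rosetta FastRelax on everything, or a few clashes can swamp an otherwise good score. Tether both backbone and side chains to the input coordinates and disable constraint ramping. Include the input side chains and extra rotamers (-ex1, -ex2), and enable hydrogen optimisation and His/Asn/Gln flips.

Next, get the cross-interface binding energy from InterfaceAnalyzer under REF15 and list the most negative first. About −16 Rosetta units or lower earns a provisional "likely". ZRANK2 or IRAD works about equally well, with an IRAD cutoff near −128.

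Then add a column for the mean pLDDT of residues within 4 Å of the opposite chain, entering zero where nothing touches. Your strongest entries combine good energy with a value above roughly 84, or pTM above 0.8. Don't reject a good-energy model just because its confidence is unremarkable.

Finally, calibrate before publishing, since other groups have had mixed results and energies shift with interface size and relaxation settings. Model similar enzyme–regulator complexes of known structure and compare the scores. Set thresholds to maximise sensitivity plus specificity, bootstrapping whole complexes. Drop the contactless models and see whether energy still outperforms plain interface area.

Tell your users that the label assesses a pose for a pair already known to bind. It isn't validated for detecting interactions, choosing the best of one pair's models, or assessing obligate complexes or AlphaFold-Multimer output.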